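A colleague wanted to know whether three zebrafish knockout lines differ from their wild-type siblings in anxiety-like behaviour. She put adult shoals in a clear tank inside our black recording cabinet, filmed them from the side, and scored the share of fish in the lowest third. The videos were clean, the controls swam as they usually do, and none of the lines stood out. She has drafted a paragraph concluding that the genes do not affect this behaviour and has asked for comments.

The paragraph should wait until all three lines have been filmed in a tank open to the room. A cabinet removes distractions, but it also provides shelter. A mutant that overreacts to exposure can hug the bottom on an open table and swim normally in a box. The controls offer no reassurance, because wild types may behave alike in both places. More cabinet recordings would only narrow the interval around the cabinet's answer.

I would complete the experiment as follows.

1. Stand the same tank, filled to the same depth, uncovered on a table in the middle of the room. Ceiling light of about 400 lux and a light panel 40 cm behind it are suitable. Do not substitute a white lining in the cabinet.
2. Run the cabinet condition alongside, with outside views blocked and constant overhead light, matching brightness where possible.
3. Give shoals of ten five minutes to acclimatise, then film from the side for ten minutes. Use fresh shoals or counterbalance the order, and set shoal numbers from pilot variance.
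4. Average each shoal's proportions in all three thirds. Rescore the existing videos too, since enclosure can reveal surface-dwelling that a bottom score misses.
5. With shoals as replicates, calculate D = mutant mean − wild-type mean in each setting, then test D(exposed) − D(enclosed).

She can report a negative if the intervals exclude a meaningful effect in both settings, naming the conditions. Any hit needs an independent allele and an endurance test to exclude weakness. A single-fish novel tank test and a look at home tanks in covered and exposed positions provide further checks. Surface-dwelling should not be called low anxiety, as its meaning is unknown.

The evidence for masking is narrow, and lighting or background may contribute alongside shelter. Recording both ways will show whether it affects her lines.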